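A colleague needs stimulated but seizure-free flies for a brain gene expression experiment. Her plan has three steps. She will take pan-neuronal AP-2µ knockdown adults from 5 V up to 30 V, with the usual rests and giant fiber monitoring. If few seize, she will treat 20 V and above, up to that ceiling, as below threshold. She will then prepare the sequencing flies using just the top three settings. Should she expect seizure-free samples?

No, she should expect most of the sequencing flies to seize. This knockdown rarely seizes on a 5–30 V ladder but usually does on a 20–30 V ladder, so her pilot's non-responders need not have high thresholds. The likely, though unconfirmed, reason is the schedule as a whole, since dropping the weak trains also cuts time mounted and monitoring. She should run separate knockdown flies and matched controls on both ladders side by side, compare the fractions seizing, and choose her collection conditions from the schedule she will actually use.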